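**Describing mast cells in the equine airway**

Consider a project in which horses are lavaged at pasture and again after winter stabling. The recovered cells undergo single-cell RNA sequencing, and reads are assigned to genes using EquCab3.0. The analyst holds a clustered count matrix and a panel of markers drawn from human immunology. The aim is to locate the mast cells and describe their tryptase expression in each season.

A count matrix inherits its names from the annotation, including any mistakes. In at least one EquCab3.0 annotation, tryptase appears to be named RET. Searches for TPSAB1, TPSB2 or unnamed loci then fail even though the transcript was counted.

Begin with the cells. Locate the cluster expressing MS4A2, FCER1A, LTC4S, HPGDS and GATA2, order its markers by fold change, and examine biologically unexpected entries, RET first.

Next, let the encoded protein settle the identity. Retrieve it from the reference used for counting and align it with human tryptases. A tryptase shows close homology, preserves the catalytic histidine, aspartate and serine, and runs to about 275 residues. The RET kinase is four times as long.

Finally, confirm that expression overlaps MS4A2 and FCER1A, present the seasonal plots as "tryptase (annotated as RET)", and amend the mapping before converting orthologues or analysing pathways. This identification is indirect and leaves TPSAB1 and TPSB2 unresolved. Because other annotations may be correct, each reference needs its own check.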